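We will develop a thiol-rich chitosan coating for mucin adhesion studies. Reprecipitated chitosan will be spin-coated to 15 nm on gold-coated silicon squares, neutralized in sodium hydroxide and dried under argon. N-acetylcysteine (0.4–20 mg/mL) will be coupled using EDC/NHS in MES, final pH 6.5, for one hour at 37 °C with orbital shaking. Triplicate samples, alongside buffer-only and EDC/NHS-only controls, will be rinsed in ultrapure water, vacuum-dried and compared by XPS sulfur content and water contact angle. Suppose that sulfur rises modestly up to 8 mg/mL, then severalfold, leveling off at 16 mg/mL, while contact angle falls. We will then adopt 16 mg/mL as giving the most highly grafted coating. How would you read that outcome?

Sulfur content is a fair measure of grafting in bulk chitosan, where washing removes free reagent and the polymer is the only thing left to hold sulfur. Your sample is a 15 nm, water-swollen layer on gold, which binds thiols strongly. N-acetylcysteine is small enough to pass through the film or its defects and attach directly to the metal, with no coupling needed. Water rinsing should remove most free reagent, and with it most sulfur-containing MES, but it will not remove gold-bound thiolate. Your controls would reveal residual MES, but neither contains thiol, so neither tests binding to gold.

An intact film would largely hide that interface, since XPS samples roughly the top 5 to 10 nm. The question is therefore whether the film stays intact. A final pH of 6.5 rules out gross acidification, but it is close to chitosan's pKa, so many amines are charged. Warm shaking with roughly 0.1 M N-acetylcysteine could swell, thin or lift a film that survives buffer alone.

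The shape of your result adds to that concern. Simple grafting should rise smoothly and taper as amines or EDC run out. A modest rise followed by a severalfold jump could instead mark film loss, with the plateau reflecting saturation of exposed gold. The falling contact angle does not separate these explanations, because N-acetylcysteine on gold presents a wettable, carboxyl-bearing surface. Its sulfur would be unavailable to form disulfides with mucin.

I would read the outcome as carrying a substantial risk of film loss and direct binding to gold, though I cannot be sure of that, and would hold off adopting 16 mg/mL pending two checks. First, examine the XPS spectra across the series for rising Au 4f intensity and for thiolate sulfur near 162 eV, as opposed to thiol or disulfide near 163.5 to 164 eV. Second, run the same concentrations without EDC/NHS. Choose the concentration giving the most coupling-dependent, non-thiolate sulfur while the gold stays covered, which may be 8 mg/mL or lower.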